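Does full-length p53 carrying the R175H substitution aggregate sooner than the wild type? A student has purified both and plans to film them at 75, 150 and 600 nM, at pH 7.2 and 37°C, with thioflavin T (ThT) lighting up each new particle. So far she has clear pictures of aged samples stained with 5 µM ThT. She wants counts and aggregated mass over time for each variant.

Set ThT to 1 µM in all six conditions, using a stock quantified by absorbance after filtration. This choice follows from how each frame arises.

An aged sample meets the dye after assembly is over. A filmed particle spends its whole history in dye, so the image reflects both staining and any effect on growth. ThT can suppress p53 aggregation at only 10 µM, plausibly by binding species that are still assembling. At 1 µM it reveals single aggregates without significantly changing their formation. Since no processing can recover a particle that never formed, use the least dye that allows detection. Neither a molar excess nor good endpoint pictures justify more, and no safe ceiling or correction factor is established.

Brighter staining can also conceal poorer growth, so a fair control must hold staining constant. Take the most dilute condition that aggregates measurably and grow it in 0, 0.5, 1, 5 and 10 µM ThT. Bring every reaction to the same final dye level, then compare particle numbers, areas and intensities. Keep the smallest dose that is visible live and agrees with growth without dye.

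Little dye means faint spots, so average roughly 50 exposures of 50 ms and locate particles with a bandpass filter. Each particle's corrected intensity is Σ(I − B)/B across its pixels, for pixel value I and background B.

Little protein means few particles, which stick to pipette tips and accumulate slowly. Follow fixed fields within 30 µL drops in a sealed, humid glass-bottomed chamber, keeping the drops off the walls. Choose the run length from a pilot lasting up to 72 hours, and budget a day or more for the most dilute samples.

Finally, brightness alone does not give mass. Measure what remains dissolved and use aggregated = initial − soluble. Treat particles below the solubility limit separately, because they may be soluble oligomers.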